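A high MALDI-TOF score does not confirm *Streptobacillus moniliformis*

On a Bruker Biotyper whose only *Streptobacillus* entry is *S. moniliformis*, a sister species can score at least 2.0, as true members do, even though more distant relatives clearly fail. Supposedly species-specific 16S PCRs can amplify both close and more distant relatives. Accepting a high score backed by PCR can therefore give you the wrong name and hide another species. Results differ between labs, so check your own system as described below.

A possible explanation for the false match is that the relative shares many peaks and has no competing library entry, but this isn't established. Its spectrum may instead be too similar for routine scoring even with an entry. Sequencing separates the species either way.

First, record a high-scoring isolate as "*Streptobacillus* sp." A low score doesn't exclude the genus.

Second, sequence nearly the whole 16S gene, about 1,480 bases, and compare it with type strains. Expect 99.8–100% identity for true members and roughly 98–98.6% for sister lineages. The margin is narrow, and a 97% or 98% cutoff can merge species.

Third, concatenate *groEL*, *recA* and *gyrB*, and build a maximum-likelihood tree with 100 bootstraps, including type strains and confirmed isolates. This separates relatives that the score and PCRs miss. Name the species only if your isolate falls within its cluster.

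Fourth, settle doubtful cases by calculating genome-wide average nucleotide identity against the type strain in both directions. The species boundary is 95–96%.

To check your system, sequence 16S from several isolates scoring at least 2.0, alongside a confirmed *S. moniliformis* control. If all match the type strain at 99.8% or more, accept those calls, though this doesn't show that your library rejects sister species. If one branches separately while the control matches, keep "sp." and confirm with the three-gene tree or genome comparison. This reveals misidentification, but not its cause.

The sister species' spectrum does differ slightly, so a dendrogram is a workable way to spot outliers, and you can add confirmed spectra to your library. Neither is established as a reliable fix, so validate them on independent isolates.

The false match is known for one sister lineage and one library version, DB 5627. Its frequency, and whether it extends to other lineages, genera, platforms or newer libraries, aren't established. True *S. moniliformis* cultures are named correctly.

Accept a high score if you need only the genus, are rechecking a pure, sequence-confirmed stock in a lab holding no sister species, or have already shown that your library separates the closest relatives using independent, sequence-confirmed isolates. Otherwise, sequence before naming the species.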